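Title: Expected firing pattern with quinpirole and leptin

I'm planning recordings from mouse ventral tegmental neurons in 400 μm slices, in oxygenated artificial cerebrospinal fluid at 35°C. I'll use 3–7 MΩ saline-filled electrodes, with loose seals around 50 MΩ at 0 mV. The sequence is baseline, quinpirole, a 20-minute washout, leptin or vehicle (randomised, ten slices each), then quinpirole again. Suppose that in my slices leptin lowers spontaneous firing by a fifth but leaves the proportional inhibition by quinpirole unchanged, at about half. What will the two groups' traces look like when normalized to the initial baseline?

I'll set each cell's initial rate to 100%. Quinpirole halves it, washout restores it, and leptin then takes it to 80%. Halving that new rate gives 40%.

Could a long recording distort this? A loose seal leaves the cytoplasm intact, and at 0 mV with a saline-filled pipette it should pass little current. Seal drift mostly changes spike amplitude, which doesn't affect rate while spikes remain detectable. To imitate leptin, deterioration would have to remove a fifth of the firing in that group alone, which is unlikely with randomised, time-matched vehicle slices.

I also wonder about lingering quinpirole or D2 desensitisation. Twenty minutes may leave recovery slightly incomplete, but both groups share that history, and the premise is that inhibition remains about half. Any residual effect would nudge both traces without creating a separation.

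So I expect the vehicle trace to run at roughly 100% at baseline, 50% in quinpirole, 100% after washout, 100% in vehicle and 50% in the second quinpirole application. The leptin trace should run at 100%, 50%, 100%, 80% and 40%. They overlap until leptin arrives, after which the leptin trace sits a fifth lower, assuming its effect persists through the second challenge. Its trough is lower and its drop is smaller, 40 points against 50, but neither indicates altered quinpirole sensitivity. If I renormalise to the rate just before the second application, both groups fall to 50%.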